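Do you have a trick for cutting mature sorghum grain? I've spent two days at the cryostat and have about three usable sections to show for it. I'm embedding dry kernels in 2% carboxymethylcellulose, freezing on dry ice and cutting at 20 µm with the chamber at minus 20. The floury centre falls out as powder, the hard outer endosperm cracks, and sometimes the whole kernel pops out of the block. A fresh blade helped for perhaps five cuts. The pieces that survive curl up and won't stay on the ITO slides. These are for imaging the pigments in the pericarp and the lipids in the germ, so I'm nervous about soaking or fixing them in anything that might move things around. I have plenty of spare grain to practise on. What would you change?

Cut onto adhesive film, ideally Kawamoto cryofilm. Press it firmly onto the trimmed face and cut in one slow stroke, so it holds the floury centre together and prevents curling without any soaking.

- Embed in 10% gelatin, or 4 to 5% CMC, for better grip. Trim off an unwanted end of the kernel to give the medium a hold, and freeze immediately to limit wetting.
- Try minus 14 to minus 16 °C, with 30 minutes for the block to equilibrate, since colder grain is more brittle.
- Start at 10 to 15 µm on film, trimming in small steps. Use a tungsten carbide blade if available, or keep a fresh stretch of edge for collecting.
- Mount the film tissue side up on the ITO with double-sided conductive tape, and dry under vacuum. Run a film and medium blank, and calibrate on the film, because height and charging can shift masses.

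If the endosperm still shatters, hold spare kernels in a humid box overnight at 4 °C, clear of liquid water. Compare them with a dry kernel for pigment bleeding and lipid changes.

Failing that, cut away most of the endosperm and section the germ and pericarp separately. While waiting for cryofilm, practise with conductive copper or carbon tape, which may prove good enough.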